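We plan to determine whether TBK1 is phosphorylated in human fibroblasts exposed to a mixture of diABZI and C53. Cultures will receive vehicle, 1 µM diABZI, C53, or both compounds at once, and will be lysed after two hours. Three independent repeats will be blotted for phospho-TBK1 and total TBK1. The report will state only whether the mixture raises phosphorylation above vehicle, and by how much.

Combined dosing followed by a blot is the standard design, and its weakness is that it cannot locate STING. In fibroblasts, the mixture blocks STING's passage to the Golgi while phosphorylation continues. Studies attributing lost LC3 lipidation to the proton channel should therefore postpone C53 until Golgi arrival and, given inconsistent findings among labs, verify transport by microscopy.

Our endpoint is phosphorylation under the mixture itself. A whole-cell lysate answers that wherever STING happens to be, so neither precaution is needed.

Lysates will be prepared with phosphatase inhibitors, and all four conditions from each repeat will share a gel. We will quantify unsaturated bands, subtract background, and divide phospho-TBK1 by total TBK1. The main estimate will be the difference in this ratio between the mixture and vehicle within each repeat. The diABZI lane will confirm that the cells respond, and the C53 lane will show what that compound does by itself.

We will dose simultaneously as designed, and conclude that the mixture induces TBK1 phosphorylation if its ratio consistently exceeds that of vehicle.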